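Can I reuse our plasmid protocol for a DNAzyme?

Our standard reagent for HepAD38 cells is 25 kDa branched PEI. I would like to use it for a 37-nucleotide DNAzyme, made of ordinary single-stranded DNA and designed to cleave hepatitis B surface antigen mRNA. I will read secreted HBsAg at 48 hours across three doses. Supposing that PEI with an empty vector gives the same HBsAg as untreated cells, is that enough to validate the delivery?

Best answer: No, because a plasmid cannot stand in for short DNA here. PEI with a plasmid leaves HBsAg alone, just as PEI or an oligo does separately. Yet branched PEI loaded with an unmodified, irrelevant 30–40-mer brings the reading in HepAD38 medium down by about half. Your DNAzyme could appear to work without cleaving anything. Even your lowest dose may not escape, since the suppression can change little with dose at this length.

Use One-step DNA Transfecter or X-tremeGENE 9 for this job. Both get single-stranded DNA into these cells without that loss of antigen. At every dose, pair the DNAzyme with an unmodified, non-targeting 37-nucleotide single strand at the same ratio to carrier, and express HBsAg relative to that partner.

If you cannot get either reagent, start by trying the same pairing with PEI as your baseline, and include PEI-only wells to show how far the control itself has fallen by 48 hours. Given the choice, save the PEI for your plasmids.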